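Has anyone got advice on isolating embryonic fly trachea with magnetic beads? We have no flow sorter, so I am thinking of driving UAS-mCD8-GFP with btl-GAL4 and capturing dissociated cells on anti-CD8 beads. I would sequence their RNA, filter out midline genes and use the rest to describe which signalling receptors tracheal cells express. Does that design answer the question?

**Best answer:** A bead fraction contains cells displaying the tag, whatever their tissue, plus anything that stays with them through the washes. Lysis pools their RNA, and a midline filter deals with only one unwanted contributor.

Fluorescence sorting on btl-enh-RFP-moe gives a mixed profile, with trachealess up only about twofold and transcripts from outside trachea and midline still common. That knowledge covers pooled stages 11–16, one protocol and arrays of amplified RNA. For GAL4 and beads, you need to find out directly.

Do small replicate captures, using tag-free embryos to establish background binding. Pick specific markers for trachea, midline, amnioserosa, lateral ectoderm, endoderm and mesoderm that amplify well from the starting suspension. Compare that suspension with the bound cells by qPCR. You want a steep tracheal increase, with only midline markers persisting beside it.

If other tissues remain, try a more tracheal-specific driver, stricter washes and straining out clumps. These changes have no established gain, so assay again. Sequence once the capture meets that standard, and then apply your filter.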